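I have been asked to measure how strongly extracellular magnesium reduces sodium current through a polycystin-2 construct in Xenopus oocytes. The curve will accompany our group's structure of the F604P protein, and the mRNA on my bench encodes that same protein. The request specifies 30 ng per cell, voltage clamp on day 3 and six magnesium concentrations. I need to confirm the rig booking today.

Is three days long enough? I would doubt it if I needed wild-type polycystin-2 current. That channel can remain undetectable through day 5 and calls for about 90 ng and a week in culture. I would also object if a mutant were standing in for wild type, since F604P can respond to polycystin-1 in the opposite direction.

Here, though, the structure is of F604P, and the recordings are meant to describe that very protein. It is a gain-of-function channel that gives current on the ordinary schedule. Raising the dose and waiting would put the batch at risk, as 60 ng of this mutant can kill most oocytes by day 5.

I will keep the booking and inject 30 ng as requested, with water-injected cells beside them. On day 3 I will record a baseline in sodium solution without added divalent ions, apply each magnesium concentration and check recovery on washout. After subtracting background, I will fit the fraction of current remaining at a fixed voltage and label the curve F604P.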